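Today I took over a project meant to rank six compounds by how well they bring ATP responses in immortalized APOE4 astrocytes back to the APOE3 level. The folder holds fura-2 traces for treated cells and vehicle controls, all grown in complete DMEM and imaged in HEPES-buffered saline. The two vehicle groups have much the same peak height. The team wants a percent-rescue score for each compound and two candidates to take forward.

First I need new recordings with 10% fetal bovine serum present throughout, including in the ATP. In serum, I expect APOE4 peaks two to three times those of APOE3. After just 2-5 minutes in saline, APOE3 rises to meet APOE4. Our reference has probably moved, and any rescue score from this folder would divide by almost nothing.

Here is my order of work.

1. I'll make phenol-red-free DMEM with 10% serum from one lot, held at pH 7.4 with HEPES. Compounds and vehicle go into this too. Serum may bind some compounds, but switching to B27 or lipoprotein-deficient serum would hide the difference we want to correct.
2. After fura-2 loading, I'll wash three times in that medium and allow 25 minutes for de-esterification, which also covers recovery from serum-free loading.
3. I'll record a baseline at 37°C and apply 100 µM ATP.
4. Alongside, I'll move vehicle coverslips of both genotypes into saline for five minutes. I'll record some there and return others to serum for five minutes first. APOE3 should go up and come back while APOE4 holds steady.
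5. I'll subtract background at each wavelength, calculate R = F340/F380, and extract resting R, peak rise and the fraction remaining at 20 seconds. With at least three passages, I'll test the controls for a genotype-by-medium interaction.
6. Using only peak rises in serum, I'll calculate rescue = 100 × (APOE4 vehicle − APOE4 treated)/(APOE4 vehicle − APOE3 vehicle). Scores nearest 100 rank highest. If the controls still match, I'll check the bath and dye saturation before scoring anything.
7. I'll repeat the controls and the best two compounds with another serum lot.

The bath effect has only one immortalized pair behind it, so my reversal check matters. Serum isn't brain fluid either. Before following up in primary astrocytes, I'll try both baths and account for sex.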